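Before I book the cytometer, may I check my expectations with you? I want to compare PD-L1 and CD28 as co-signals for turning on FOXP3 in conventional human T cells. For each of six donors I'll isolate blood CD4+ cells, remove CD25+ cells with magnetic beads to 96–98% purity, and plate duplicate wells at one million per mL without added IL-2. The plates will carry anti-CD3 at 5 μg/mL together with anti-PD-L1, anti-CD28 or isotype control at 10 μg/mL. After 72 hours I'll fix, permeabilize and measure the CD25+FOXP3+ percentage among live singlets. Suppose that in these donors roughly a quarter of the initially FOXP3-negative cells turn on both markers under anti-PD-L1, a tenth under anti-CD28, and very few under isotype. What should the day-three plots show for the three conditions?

Let's follow the cells through. The beads remove CD25-bright cells, but a few FOXP3-positive ones will remain. Could they outgrow the rest? Even if all 2–4% of impurities were regulatory cells, reaching 25% would take roughly three to four doublings while everything else stood still. They divide poorly without added IL-2, and anti-CD28 should support them best, so we expect a few percentage points at most.

Next we take the plastic. The second antibody competes with anti-CD3 for space, but it is at 10 μg/mL in every condition, so that effect should be similar throughout. Bead-labelled cells are discarded, so masking of newly made CD25 is negligible. Fixation makes every cell permeable, so we use a fixable viability dye beforehand.

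We should therefore see roughly 25% of live singlets in the CD25+FOXP3+ quadrant with anti-PD-L1, about 10% with anti-CD28, and a few percent or less with isotype, with some shift from donor variation and unequal division. The anti-CD28 plot will probably also show many CD25+FOXP3− blasts, so we keep the scatter gate generous. Those plots would show FOXP3 induction, as you intend, although they would not establish suppressive function.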